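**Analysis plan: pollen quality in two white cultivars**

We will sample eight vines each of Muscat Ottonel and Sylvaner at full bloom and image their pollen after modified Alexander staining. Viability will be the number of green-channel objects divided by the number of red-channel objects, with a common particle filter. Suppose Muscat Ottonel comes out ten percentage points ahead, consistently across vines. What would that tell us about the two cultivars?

**Interpretation.** Such a lead could represent higher viability, extra objects in the numerator, or both. Muscat Ottonel commonly shows small fuchsin-stained blobs that are detected in green and absent from red. A common filter that admits aborted grains may admit these too. Ten counted blobs per hundred grains would supply the entire supposed difference, and replication across vines would not remove that bias.

**Calibration.** We will measure blobs and both classes of grain in each cultivar. The red lower limit will retain aborted grains, and the green lower limit will lie immediately below the smallest viable grain.

**Verification.** Several images per cultivar, including those richest in blobs, will be analyzed before and after raising the green limit. We will identify the excluded objects and compare both estimates with manual counts, separately for each cultivar.

**Decision.** The raised limit will be adopted if agreement improves and only blobs, debris or aborted grains are excluded. It will be reduced if viable grains are lost, and samples with blobs too large to exclude will be scored manually. We will report a viability difference only to the extent that it remains in these verified scores.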